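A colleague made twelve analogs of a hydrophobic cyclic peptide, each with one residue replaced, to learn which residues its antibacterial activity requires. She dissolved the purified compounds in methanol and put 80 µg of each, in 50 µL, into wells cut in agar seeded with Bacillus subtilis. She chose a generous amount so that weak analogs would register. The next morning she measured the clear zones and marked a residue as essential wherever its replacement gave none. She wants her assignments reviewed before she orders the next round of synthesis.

The assignments should wait, because a blank at one heavy loading does not establish inactivity. A hydrophobic peptide can give its widest zone at a few micrograms and no zone at ten times that amount. Poor solubility alone would only make the zone level off, so generous loading feels safe, but some of her blank analogs could be good antibiotics. She should repeat the comparison as follows.

1. Test the parent at 0.05, 0.5, 5, 50 and 100 µg per well, always in 50 µL, alongside methanol alone. Record each concentration as mass divided by volume. Her original loading was 1.6 mg/mL.
2. Add roughly twofold steps on both sides of the best dose, especially between the highest active dose and any blank above it. Space the wells for the widest pilot zone plus a margin, even if it came from a middle dose.
3. Compare the analogs first near the parent's best dose. A substitution may move the active range, so run the whole series before calling any analog inactive.
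4. Repeat any blank high dose beside an active dose diluted from the same stock. If only the dilution inhibits, neither spoiled stock nor an insensitive lawn explains the blank.
5. Plot every dose, including blanks, and tabulate the lowest active, best and highest active doses for each compound. Do not fit a rising or saturating curve across a decline.

The evidence for vanishing zones is limited to one compound and organism, and the cause is unknown, so these plates must show whether her series behaves this way. If its zones grow steadily, ordinary analysis holds over the doses tested.

She can then revise the synthesis order. If an analog inhibits at any dose, the residue it replaces is not essential for activity.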